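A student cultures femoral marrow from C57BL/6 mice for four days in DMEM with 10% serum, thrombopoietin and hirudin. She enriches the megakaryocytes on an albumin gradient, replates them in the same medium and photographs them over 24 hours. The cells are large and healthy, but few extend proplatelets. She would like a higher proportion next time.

**What should she change?**
She should still mature the cells in serum, but wash and resuspend them in warm, serum-free DMEM immediately after the gradient.

**Why should that help?**
Proplatelets form almost exclusively in G1. Serum withdrawal apparently holds mature cells there, so more extend within 24 hours, even without the hirudin that marrow cells usually need.

**Can she count on it?**
Results differ between laboratories. She should split three independent preparations between both media at equal thrombopoietin, comparing viability and the number and percentage of proplatelet-bearing cells.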